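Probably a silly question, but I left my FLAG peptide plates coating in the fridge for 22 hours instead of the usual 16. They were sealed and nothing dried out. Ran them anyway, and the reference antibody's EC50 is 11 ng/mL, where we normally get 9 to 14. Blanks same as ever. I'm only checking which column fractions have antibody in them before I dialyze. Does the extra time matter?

No, the extra time doesn't matter. Coating has largely leveled off by 16 hours in the fridge, and your EC50 of 11 ng/mL and normal blanks show that the plates are working as usual. Use the results, pool your antibody-containing fractions and go ahead with the dialysis.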